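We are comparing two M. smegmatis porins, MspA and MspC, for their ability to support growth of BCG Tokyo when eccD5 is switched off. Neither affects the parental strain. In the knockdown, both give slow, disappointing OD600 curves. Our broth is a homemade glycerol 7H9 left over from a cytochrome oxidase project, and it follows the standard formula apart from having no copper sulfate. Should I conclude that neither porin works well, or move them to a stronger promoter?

Curves like these can arise when a porin relieves the nutrient shortage but also makes the knockdown sensitive to trace metals. Your broth still holds about 3.5 µM zinc, which can inhibit without any copper. The parent can escape this entirely, so change the medium before the promoter.

For one litre, combine 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g ammonium sulfate, 0.5 g monosodium glutamate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, 0.5 mg CaCl₂ and 0.5 mg biotin, plus 0.5% glycerol and 0.01% tyloxapol. If cultures are too sparse, include 40 mg/L ferric ammonium citrate, which should be tolerated.

After three days in 100 ng/mL anhydrotetracycline, wash the cells and begin at OD600 0.01, refreshing the drug weekly. Carry washed, untreated cultures and empty vectors with the same antibiotics, since an untreated porin strain that lags warns of metals.

Judge each porin by how closely its repressed culture approaches the untreated controls in this broth. Sensitivity is established only for MspA in one M. tuberculosis strain, so challenge both constructs with each metal separately at 7H9 strength.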